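Dear colleague,

A young liver fluke can lie motionless in a drug for three days with its membranes intact and its enzymes working. Anyone scoring stillness would call it dead, and credit the drug with a kill that live/dead staining would deny. A convenient sign can be satisfied well short of the state you care about. I thought of this on reading your plan.

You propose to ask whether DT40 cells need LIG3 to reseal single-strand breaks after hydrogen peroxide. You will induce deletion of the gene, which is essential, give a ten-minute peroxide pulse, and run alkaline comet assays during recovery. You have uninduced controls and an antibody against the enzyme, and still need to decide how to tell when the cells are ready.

It would be natural to read a band as working ligase, just as stillness is read as death. But a protein need not seal DNA to light up a blot. You could overrate the remaining enzyme and delay until day 4 or later, when apoptotic DNA breakage would confuse your comets.

Unlike the flukes' paralysis, this discrepancy has no known explanation, and some groups' results differ, so establish it in your own hands. Ligation can all but vanish by days 2 to 3 while the band stays.

Please judge readiness by activity. Each day, and on day 3.5, score apoptosis and incubate 0.5 to 2 µg of whole-cell extract with 50 ng of cohesive-ended plasmid, ATP and magnesium for an hour at 25°C. Compare the joined fraction with diluted control extract. This chiefly measures LIG3, though other ligases may still repair your cells. Give the peroxide once joining reaches its floor and before apoptosis climbs, probably on days 3 and 3.5, without waiting for the band to go.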